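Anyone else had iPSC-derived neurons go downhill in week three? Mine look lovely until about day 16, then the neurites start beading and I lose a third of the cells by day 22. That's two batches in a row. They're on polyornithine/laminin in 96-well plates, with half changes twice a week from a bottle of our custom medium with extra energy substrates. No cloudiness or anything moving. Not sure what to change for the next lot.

My first suspect is the medium, especially if one bottle lasts the whole run. Antioxidants and growth factors fade with storage and rewarming, and some energy substrates degrade, just as the neurons become more sensitive to oxidative stress and glutamate. For the next lot, freeze the substrates as single-use aliquots, add them and the growth factors on feeding day, and keep complete medium dark for a week at most. Check pH and osmolality too, since substrates added as sodium salts can make even fresh medium too concentrated.

Evaporation comes a close second, because half changes let salts build up over weeks. Worse outer wells are the giveaway, as is spent medium reading more than about 20 mOsm/kg above fresh. Use the inner 60 wells at 200 µL and fill the rest with sterile water.

Excitotoxicity also fits the beading and timing, particularly if damage jumps in the day after a feed. Check whether your base contains glutamate, as DMEM/F12 does. Neurobasal can also injure mature neurons through its cysteine, so BrainPhys is a useful alternative. If you see clumping or lifting before the beading, suspect the coating instead, and add 1 to 2 µg/mL laminin weekly, pipetting slowly against the wall.

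To separate these in one plate, give six inner wells each your stored medium, freshly made custom medium, fresh medium without the extra substrates, or stored medium with 50 µM D-AP5 from day 14. Photograph the same fields before and a day after feeds. Rescue by both fresh media points to storage, while rescue only without the substrates points to their dose. Rescue by AP5 means NMDA receptors are involved.

If everything still declines, test for mycoplasma, which won't cloud the medium, and fall back on BrainPhys with B-27 and 20 ng/mL each of BDNF and GDNF. Adding astrocytes is one of the most dependable ways to get past week three.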